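Picture the pale plug of protein at the bottom of a tube of plasma after you add methanol and spin. You want steroids, so you take the liquid. But some steroids can go down with the protein. Digest briefly with proteinase K first and you recover more, probably because you have set them free.

Now picture worms ground up without detergent. You spin out the debris and blot what remains. Membranes sediment too, and if a mutant puts more of your protein in that pellet, you will report that it has less protein, however often you repeat the experiment.

In each tube, tidying the sample has removed some of the answer.

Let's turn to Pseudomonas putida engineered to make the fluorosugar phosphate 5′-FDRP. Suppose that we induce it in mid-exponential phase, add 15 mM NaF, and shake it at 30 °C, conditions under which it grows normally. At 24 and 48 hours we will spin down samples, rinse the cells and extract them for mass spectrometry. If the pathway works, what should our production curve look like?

Again we are spinning a tube and letting one layer speak for everything. Whatever travels with the other layer vanishes from our accounts. This time the layers are reversed: we keep the pellet, and the liquid takes the place of the protein plug and the worm debris. Any product there pulls our curve down.

You might object that a phosphate can't get out. The analogy won't settle that, but the answer is known for this organism. Most 5′-FDRP is in the medium, so expect a curve near zero from a functioning pathway. Fluoride-fed cultures can contain damaged membranes while growing normally, though we don't know whether the product leaks or is transported.

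So measure the supernatant too, with standards below one micromolar, before fluoride and at about 2, 24 and 48 hours. Save the rinse, spike pellets to establish recovery, and plot the corrected sum of medium, rinse and cells.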